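A plankton ecologist might assume that a seasonal switch in feeding is real if it survives resampling of the RNA reads. Yet changing the reference database can erase it, probably because gaps in the reference resemble silent genes.

Likewise, support for weak gene flow between species can hold across several small species sets and vanish when more are included, possibly because of poorly estimated population sizes. Both kinds of repetition leave an influential choice untouched.

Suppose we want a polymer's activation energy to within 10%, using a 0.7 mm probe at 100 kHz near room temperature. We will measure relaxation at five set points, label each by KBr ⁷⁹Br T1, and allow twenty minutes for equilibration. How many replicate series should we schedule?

Replicates would all share one thermometer, as resampled reads share one database, and so would narrow the interval without testing the scale. In a 1.3 mm probe, T1 can differ from the KBr shift by about 10 K and exaggerate a span by half while matching the set-point steps. That would lower the activation energy by roughly a third. The cause is unknown and other labs' findings are mixed, so for this probe it is a suspicion to test.

Schedule calibration first. Measure both KBr observables and sealed methanol at three or more set points, with the experiment's spinning and flows. Adopt methanol if another method supports its span within 1–2 K, and then choose the replicate number from the remaining scatter.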